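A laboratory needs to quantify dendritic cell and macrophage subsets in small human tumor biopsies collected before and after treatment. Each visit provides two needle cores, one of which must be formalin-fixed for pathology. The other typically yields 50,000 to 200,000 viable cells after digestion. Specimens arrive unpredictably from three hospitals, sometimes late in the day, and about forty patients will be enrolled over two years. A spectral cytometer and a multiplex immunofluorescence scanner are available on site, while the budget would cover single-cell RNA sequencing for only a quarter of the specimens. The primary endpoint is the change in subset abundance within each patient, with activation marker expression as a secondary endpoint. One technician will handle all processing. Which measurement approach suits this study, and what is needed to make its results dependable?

I would use multiplex immunofluorescence on the fixed core for the primary endpoint. It gives cells per square millimeter, avoids selective losses during digestion, and lets one technician batch specimens whenever they arrive. Fresh spectral cytometry resolves subsets better, but a subset at 0.1% gives only 50 to 200 cells before staining losses.

Build two panels of six or seven markers. One could cover dendritic cells with CLEC9A or XCR1, CD1c, CD303, LAMP3, CD20 to exclude B cells, and a tumor marker. The other could use CD68, CD163, CD14, HLA-DR, PD-L1 and the tumor marker. Validate each antibody against single-stain immunohistochemistry on tonsil and your tumor type.

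Have all three hospitals put cores straight into neutral buffered formalin, aim for about 24 hours of fixation, and record the times. Sample the same lesion at both visits. Cut sections shortly before staining, and run each patient's pair together with a control tissue and fixed scanner settings.

Have a blinded pathologist mark viable tumor, and analyze two or three separated levels. Check automated counts against manual ones, since branching cells segment poorly, and report stained area for macrophages too. Prespecify a minimum evaluable area and a few primary subsets, then compare paired counts with area as an offset. One core samples a tumor imperfectly, so cohort trends will be firmer than individual changes.

Use the second core for activation markers by spectral cytometry. Pilot fresh processing against an overnight hold in cold tissue storage solution, and if they agree, hold everything overnight to accommodate late arrivals. Use one tube with viability dye, Fc block and a frozen reference control. Flow would be the better primary method only if your key subsets cannot be defined on sections.

Keep sequencing exploratory, in about ten complete pairs chosen in advance, because it will compete with flow for cells.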